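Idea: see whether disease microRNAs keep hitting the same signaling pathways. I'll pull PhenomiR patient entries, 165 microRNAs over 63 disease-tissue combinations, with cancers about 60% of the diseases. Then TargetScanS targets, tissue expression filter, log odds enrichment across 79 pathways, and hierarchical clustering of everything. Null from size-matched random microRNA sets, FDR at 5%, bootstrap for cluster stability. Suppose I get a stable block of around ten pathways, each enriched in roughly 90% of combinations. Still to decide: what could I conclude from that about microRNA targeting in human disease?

Your cancer-heavy sample could make a cancer signature look general, so compare the numbers. If combinations follow the disease proportions, roughly 38 are cancers and 25 are not. A pathway enriched in 90% covers about 57. Even if every cancer contributes, about 19 of the 25 others must too, so cancer alone cannot explain the block.

Signaling genes with long, conserved 3′ UTRs also attract predictions from almost any microRNA. Your random sets face that same bias, however, so provided they pass through the same tissue filter and enrichment means beating that null, it is largely accounted for. A 5% FDR is also far too small to explain a block of roughly 570 positive calls.

With only 165 microRNAs, some will recur across diseases, so the combinations are not 63 independent confirmations. A few recurring families could carry much of the signal, which would explain the convergence without undoing it. Dropping the commonest families in turn would tell you.

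You could conclude that, across the sampled cancers and most sampled non-cancer conditions, deregulated microRNAs converge on a common set of about ten signaling pathways more than random microRNAs do. Describe this as predicted targeting, since it does not establish actual repression or disease causation.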